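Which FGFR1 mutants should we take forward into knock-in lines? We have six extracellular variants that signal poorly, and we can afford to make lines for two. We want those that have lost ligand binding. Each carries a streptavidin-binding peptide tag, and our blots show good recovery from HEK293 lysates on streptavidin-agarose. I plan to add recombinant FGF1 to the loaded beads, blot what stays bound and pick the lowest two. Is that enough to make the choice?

FGF1 is the usual pick because it binds every FGFR isoform, but it can stick strongly to streptavidin-agarose itself, making your nonbinders look competent. Start with FGF2, although it is more basic. Add 5 µg per sample for one hour at 4°C, then wash with lysis buffer containing 0.3% Nonidet P-40, followed by PBS. Treat empty beads with ligand identically. Evidence for this choice is limited, so confirm that they retain far less than wild-type beads. Then subtract their signal, divide by captured receptor and choose your mutants.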